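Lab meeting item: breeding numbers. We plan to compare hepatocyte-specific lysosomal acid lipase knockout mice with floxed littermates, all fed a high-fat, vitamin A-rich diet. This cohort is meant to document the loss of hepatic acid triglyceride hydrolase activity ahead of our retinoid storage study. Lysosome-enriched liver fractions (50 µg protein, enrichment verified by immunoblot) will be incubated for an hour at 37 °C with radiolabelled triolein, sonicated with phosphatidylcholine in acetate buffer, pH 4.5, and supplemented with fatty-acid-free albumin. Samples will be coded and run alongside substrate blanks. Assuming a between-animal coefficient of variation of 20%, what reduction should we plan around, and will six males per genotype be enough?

We can start with what six males buy us. With a standard deviation of 20% of the control mean, a two-sided 5% test has 80% power for a reduction of about 35%. Near-complete loss would be obvious, but a 20% reduction would need about seventeen per genotype.

Should we expect near-complete loss? That expectation comes from whole-body deficiency, where every cell lacks the enzyme. We are deleting it only in hepatocytes and then homogenising the whole liver. Kupffer and endothelial cells retain the gene and contribute disproportionately to liver lysosomes. Lipid storage on this diet may also recruit more enzyme-rich macrophages into the knockout livers, and secreted enzyme can be taken up by hepatocytes. Our immunoblot confirms lysosomal enrichment without telling us which cells supplied the lysosomes.

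We also need the triolein signal to belong mostly to this enzyme. Working at pH 4.5 favours it, but enriched fractions carry other lipases, and a phosphatidylcholine emulsion with albumin suits several of them. Any activity they retain at this pH raises the floor in both genotypes. Blanks deal with spontaneous hydrolysis and coding deals with bias, but neither removes that floor.

For illustration, if the enzyme supplies 70% of the control signal and deletion removes half of it, we see a 35% reduction, just at our limit. If macrophage recruitment replaces half of that loss, we see about 18% and will probably miss it. Those proportions are guesses, but nothing in the plan excludes them.

So we cannot yet justify a planning reduction, and six per genotype carries a real risk of an inconclusive result despite successful deletion. Before fixing breeding numbers, we should assay fractions from about three diet-matched mice per genotype, with and without a low concentration of the inhibitor Lalistat 2, and size the cohort conservatively from the inhibitor-sensitive difference. If that difference is small, we should document the loss in purified hepatocytes instead.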